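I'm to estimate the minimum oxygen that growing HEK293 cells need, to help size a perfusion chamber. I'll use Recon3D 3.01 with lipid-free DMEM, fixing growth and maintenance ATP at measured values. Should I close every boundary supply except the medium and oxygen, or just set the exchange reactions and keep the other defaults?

A guessed maintenance cost would normally be the weak point, but mine will be measured. The real difference between these options is whether material can enter off the books. Such entries let a model skip biosynthetic work, including work for which it has no reactions at all.

Keeping the defaults admits triglyceride through a sink, so my oxygen estimate would describe cells with free fat. Closing everything is the right description of the chamber, but it will make my fixed growth rate infeasible.

That's because version 3.01 has no route to the generic acyl groups Rtotal, Rtotal2 and Rtotal3, and depends on that triglyceride for its phospholipids. I'll take the first option and mend the network. One each of cytosolic stearoyl-, palmitoyl-, oleoyl- and octadecadienoyl-CoA will reversibly give four Rtotal-CoA, which will interconvert with Rtotal2-CoA and Rtotal3-CoA. I'll confirm that every donor can be synthesised, avoiding linoleate, and that a fully sealed model generates no ATP or carbon. Once growth is feasible, I can minimise oxygen uptake.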